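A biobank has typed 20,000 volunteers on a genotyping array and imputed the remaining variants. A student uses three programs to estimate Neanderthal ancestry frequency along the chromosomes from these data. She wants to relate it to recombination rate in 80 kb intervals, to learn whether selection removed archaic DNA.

**Why first correlate the three maps at each scale, using maximal overlap Haar wavelet coefficients?** This reveals which scales are reproducible. For old, scarce ancestry, expect weak agreement at tens to hundreds of kilobases and good agreement only past several megabases, though the boundary varies.

**Won't 20,000 people ensure fine resolution?** No, segments missed in everyone stay missing.

**Would a negative fine-scale correlation with recombination show benefit?** It may instead reflect easier detection of longer segments where crossovers are scarce. Require consistency across programs and posterior thresholds before inferring selection.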